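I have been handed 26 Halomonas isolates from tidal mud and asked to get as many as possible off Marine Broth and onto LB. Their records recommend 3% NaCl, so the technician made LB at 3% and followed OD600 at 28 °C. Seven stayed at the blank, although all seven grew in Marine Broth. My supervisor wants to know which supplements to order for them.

That 3% describes growth in a marine base. Salt requirements shift with the medium and often rise in LB, so I cannot infer a missing nutrient yet. I would expect extra NaCl alone to recover roughly three quarters of such failures. Before ordering anything, I will make LB with 80 g total NaCl per litre, with 20 g as my fallback and Marine Broth as a viability control. Frozen stocks get 14 days, and anything that grows must grow again on subculture. Only the remaining failures warrant supplement tests.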